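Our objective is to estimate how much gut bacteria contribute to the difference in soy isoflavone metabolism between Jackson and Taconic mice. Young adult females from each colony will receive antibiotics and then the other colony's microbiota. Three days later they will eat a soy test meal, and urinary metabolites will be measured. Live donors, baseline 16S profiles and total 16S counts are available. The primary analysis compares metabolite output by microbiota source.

Bacterial load rebounds after antibiotics with or without engraftment, so only composition can establish microbiota source. Our comparison requires pre-meal profiles showing near-donor numbers of donor-specific variants and few native ones, checked against antibiotics-only controls.

To meet day three, each recipient will be caged continuously with one untreated donor. Jackson mice become Taconic-like this way in approximately a day, whereas faecal or caecal gavage requires approximately a week.

Four-week pilots will test both directions first. Gavage can fail in just one, and co-housing is no established cure. An unnoticed failure would make a bacterial effect look host-determined.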